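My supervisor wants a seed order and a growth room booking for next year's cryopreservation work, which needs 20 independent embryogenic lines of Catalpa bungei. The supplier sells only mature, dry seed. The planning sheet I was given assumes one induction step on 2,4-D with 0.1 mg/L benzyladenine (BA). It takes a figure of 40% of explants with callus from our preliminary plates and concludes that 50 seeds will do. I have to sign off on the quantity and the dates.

I should budget for several hundred seeds and three successive media, beginning with one rich in BA. The sheet treats every callus as a future line, but mature C. bungei embryos on 2,4-D with so little cytokinin tend to make brown callus that dies. Our 40% could yield no lines at all. The useful starting tissue is green and compact, and it becomes embryogenic only later.

These are the steps I need to cost.

1. I will plate whole embryos on full-strength MS with 1.5 mg/L BA, 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, at pH 5.6–5.8, in the dark at 25°C.

2. As cotyledons, hypocotyls and plumules emerge, I will culture them separately on that medium, labeled by seed. Scoring falls on day 20, with subcultures every three weeks. Somewhat over half should give green callus.

3. Green, compact pieces will go onto DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days at about 50 µmol/m²/s. Somewhat under half should turn yellow-green.

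4. Those will spend 20 days on 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Perhaps one in six will become embryogenic. Ordinary MS is a reasonable substitute, but staying on DKW is not.

Overall yield is the product of the stage rates, roughly 1/2 × 1/2 × 1/6, or one in 24. Twenty lines therefore need about 480 explants on average. Pieces from one seed are not independent lines, so I will cautiously count one explant per seed, order 1,000 to cover losses and a pilot, and provisionally book four months.

These rates are thinly supported and may not suit our seed source. My pilot will compare 1.0, 1.5 and 2.0 mg/L BA at induction, each with three replicates of about 27 explants. I will count green, yellow and brown callus separately, break ties by lower browning, and confirm embryo formation before promising a delivery date.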